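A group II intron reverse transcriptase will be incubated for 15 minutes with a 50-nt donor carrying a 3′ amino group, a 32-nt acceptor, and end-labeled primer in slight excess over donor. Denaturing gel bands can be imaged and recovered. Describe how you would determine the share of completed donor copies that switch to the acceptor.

Model answer: The gel reports only size, and related molecules of equal size pass as a single product. Likewise, an antibody fragment purified from bovine plasma can give one size-exclusion peak that conceals bovine light chains.

Here the concealed molecules are cDNAs lacking acceptor. The enzyme can jump to the interior or blocked end of another donor, and free primer can apparently initiate at template ends. Counting everything near 82 nt could thus exaggerate switching.

I would sequence every longer region, using amplification that needs no acceptor sequence. Each region's intensity, multiplied by its fraction of complete donor copies continuing into acceptor, contributes to the numerator. The denominator is the completed, unswitched signal plus all longer signal beginning with a properly primed, complete donor copy.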